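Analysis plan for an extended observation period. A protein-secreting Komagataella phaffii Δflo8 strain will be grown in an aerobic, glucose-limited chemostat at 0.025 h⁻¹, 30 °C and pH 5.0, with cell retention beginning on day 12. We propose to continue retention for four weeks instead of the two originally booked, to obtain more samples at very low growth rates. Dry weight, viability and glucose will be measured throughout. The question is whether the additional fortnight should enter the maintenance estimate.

We will run the full four weeks and include the additional samples in the usual fit. The extension brings total continuous operation to 40 days, but all of the added time comes after the switch.

The timing problem in this strain concerns the chemostat beforehand. Prolonging that phase from 12 to 18 days at 0.025 h⁻¹ nearly doubles the later maintenance requirement and reduces viability and biomass yield. Our chemostat will still end on day 12, after 7.2 volume changes. With that start, and at our aeration, temperature and pH, viability remains high through four weeks of retention. The limit on chemostat time is therefore no reason to stop early.

Steady state will be confirmed before retention begins. At each sampling, dry weight will be multiplied by the viable fraction, and maintenance will be fitted from viable biomass accumulation using the measured glucose consumption. Viability will be reported over the same period. No correction or separate category is needed for the later samples, and the reactor booking will be extended to retentostat day 28.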